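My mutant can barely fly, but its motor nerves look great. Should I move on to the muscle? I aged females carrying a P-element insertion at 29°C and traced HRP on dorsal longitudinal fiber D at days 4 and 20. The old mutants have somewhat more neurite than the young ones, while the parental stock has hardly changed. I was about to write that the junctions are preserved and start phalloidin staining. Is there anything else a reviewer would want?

A reviewer would want to see the synapses, and you haven't stained them yet. Extra length is common in aging flight mutants whose junctions are deteriorating, because HRP keeps labeling membrane after synaptic proteins disappear. The growth might be compensatory sprouting, though that is untested.

Repeat days 4 and 20 in both stocks, adding Synapsin and dPak antibodies for 48 hours at 4°C. Take thirty 1 µm slices at the same spot on fiber D. Outline boutons in HRP before opening the other channels, so that empty ones are included. Then score each marker against a cutoff set on day 4 parental flies:

Percent positive = 100 × positive boutons / all boutons.

These percentages reveal decline far more consistently than length, which varies in direction between backgrounds and manipulations. If a genotype-by-age interaction shows a larger drop in your insertion line, you have evidence of defective maintenance despite the handsome arbors. That would fit the flight loss without proving its cause. The pattern is based on few animals and single alleles, so try a small batch first to gauge your effect.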